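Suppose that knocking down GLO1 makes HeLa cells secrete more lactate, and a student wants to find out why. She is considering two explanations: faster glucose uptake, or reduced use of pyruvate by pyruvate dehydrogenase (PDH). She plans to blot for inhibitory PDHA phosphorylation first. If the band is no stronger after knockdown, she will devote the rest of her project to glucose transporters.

**Would an unchanged band rule out PDH?**

No. GLO1 loss can lower PDH activity with no detectable rise in phosphorylation. Oxidation of cysteines on the DLAT subunit inhibits the complex independently, and her blot cannot see it. Labs don't all get the same result, so she must check her HeLa cells.

**What should she measure?**

She should pair the blot with activity in the same control and knockdown samples, following pyruvate-dependent NADH formation in mitochondrial lysates. Adding 0.2 mM GNE-140 blocks lactate dehydrogenase. A deficit would make PDH a candidate cause of the extra lactate, without establishing flux in living cells.

**How should that steer her project?**

If activity falls without increased phosphorylation, she should test DLAT oxidation by PEG exchange, which shifts oxidized protein on an immunoblot. She should also try dichloroacetate and Trolox. After GLO1 loss, the deficit survives the kinase inhibitor, whereas 4 mM Trolox for 1 hour restores activity, although it mildly lowers phosphorylation too. She should set PDH aside only if its measured activity holds up.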